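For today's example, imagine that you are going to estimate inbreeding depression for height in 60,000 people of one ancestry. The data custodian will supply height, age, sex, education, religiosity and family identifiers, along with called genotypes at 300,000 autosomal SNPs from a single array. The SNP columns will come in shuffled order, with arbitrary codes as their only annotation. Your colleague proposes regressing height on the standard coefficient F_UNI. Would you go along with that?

You may remember a reason to hesitate. With dense, mapped human array genotypes, F_UNI produces smaller slopes than F_ROH, the share of the genome in homozygous runs above 1.5 Mb. The factor is about var(F_ROH)/var(F_UNI), and outbred cohorts are affected most. There you would favour F_ROH, fitting both as a check because labs don't all find the same thing.

But look at those columns. They have no positions and no meaningful order. A run consists of neighbouring markers, and its length is a distance along a chromosome. Without a map, you cannot call one. F_UNI is an average over individual markers, so shuffling leaves it untouched. Your colleague is right, and here is how you proceed.

First, clean the genotypes. Discard markers whose minor allele frequency is below 5%, along with any marker or person with more than 3% of calls missing.

Second, let x be a person's count of one allele at a SNP, and let p be that allele's frequency. Calculate

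[x² − (1 + 2p)x + 2p²] / [2p(1 − p)].

Average this over the person's called SNPs, and you have F_UNI.

Third, compute at least ten principal components from the genotype matrix, which you can also do without positions. Regress height on F_UNI, age, sex and those components, allowing for relatives in the standard errors.

Fourth, ask whether social background contributes to the association. Add education and religiosity, and see how far the slope moves. If the family identifiers give you plenty of siblings, estimate the slope within families as well.

Finally, name the estimator when you write up, so that your readers compare your number with other F_UNI slopes. Tell your colleague to go ahead, and report the change in height per unit of F_UNI with its confidence interval.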